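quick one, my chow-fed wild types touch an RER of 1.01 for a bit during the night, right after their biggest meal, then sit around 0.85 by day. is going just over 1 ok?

Yes, that's fine. Chow is rich in carbohydrate, and after a big meal mice burn mostly that while converting some to fat, which can push RER slightly above 1. A brief 1.01 is also within measurement error of 1.00, and 0.85 by day is normal.

I'd only check the gas calibration and sample drying if RER stayed above about 1.05 to 1.1 for hours, or above 1 when they hadn't been eating. Keep the values as recorded and carry on.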